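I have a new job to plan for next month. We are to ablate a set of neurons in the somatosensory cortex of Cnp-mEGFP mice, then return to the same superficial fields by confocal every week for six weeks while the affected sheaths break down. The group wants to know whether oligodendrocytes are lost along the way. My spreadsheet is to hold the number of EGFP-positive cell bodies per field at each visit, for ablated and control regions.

My first thought is whether the confocal will see enough. Sheaths that have lost their axons can end up looking like lines of bright scraps, and there may be dim membrane between the scraps that a confocal fails to pick up. That matters when someone calculates remaining sheath length by taking out the gaps, since unseen membrane then becomes lost myelin. For that job I would want more sensitive scans first, and perhaps two-photon.

But my spreadsheet holds counts of cell bodies. Those are large and readily seen by ordinary confocal imaging, and whether two scraps of sheath are connected has no bearing on whether a soma is present. Hunting for faint strands would not change a single entry.

What I need is the same volume at each visit and a baseline map of the cells, so that I count each one once as I move through the stack. I'll use our standard confocal settings throughout, count the cell bodies weekly, and compare the change from baseline between ablated and control regions.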